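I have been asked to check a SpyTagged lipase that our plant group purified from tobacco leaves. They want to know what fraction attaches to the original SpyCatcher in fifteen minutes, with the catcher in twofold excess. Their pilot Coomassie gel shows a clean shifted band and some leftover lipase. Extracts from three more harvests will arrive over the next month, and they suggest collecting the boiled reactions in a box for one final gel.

That box is the part I need to change. Leftover lipase and excess catcher will share each tube, and boiling in SDS may not stop them for good. Some SpyCatcher possibly refolds, and any bond it makes survives reboiling. The earliest harvest could then look best simply because it waited longest.

So each harvest gets its own gel, set up before the reaction ends. At fifteen minutes I will add SDS buffer, heat at 95 °C for five minutes, and run it immediately to separate the partners. Every gel will carry an equally loaded, unreacted lipase reference. The coupled fraction is 1 − U/U0, where U is the unshifted lipase intensity and U0 is the reference intensity.

The evidence for this drift is thin, but I can test it by splitting an incomplete reaction and running one aliquot fresh and another after a month. I would also mix separately denatured partners and run them fresh and stored. Only agreement within replicate variation, with negligible conjugate in that mixture, would justify the box.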